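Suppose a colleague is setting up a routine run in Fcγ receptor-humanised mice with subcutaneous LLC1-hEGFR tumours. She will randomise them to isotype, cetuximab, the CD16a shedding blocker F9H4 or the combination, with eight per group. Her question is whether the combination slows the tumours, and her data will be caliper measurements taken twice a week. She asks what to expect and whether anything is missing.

The design answers her question. The familiar trouble with these treatments arises when CD16a staining in the tumour is used to decide whether the blocker is active. The combination lowers that staining on NK cells and macrophages, even though the blocker prevents cetuximab-induced loss on blood NK cells. Anyone drawing conclusions about activity from receptor levels therefore needs blood too.

Her endpoint is tumour size, however, and no receptor measurement enters her decision. Growth is the right readout for efficacy, and low CD16a staining cannot mislead a caliper reading. A blood stain would address a question she isn't asking.

She should expect the combination to inhibit tumour growth in this model, with the size of the effect to come from her own curves. A workable schedule is 0.1 mg of each antibody intraperitoneally on days 5 and 6 after inoculation, then weekly. Comparing the combination with isotype tests overall efficacy, and comparing it with cetuximab alone tests what the blocker adds. She should run the experiment as planned and decide from the growth curves.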